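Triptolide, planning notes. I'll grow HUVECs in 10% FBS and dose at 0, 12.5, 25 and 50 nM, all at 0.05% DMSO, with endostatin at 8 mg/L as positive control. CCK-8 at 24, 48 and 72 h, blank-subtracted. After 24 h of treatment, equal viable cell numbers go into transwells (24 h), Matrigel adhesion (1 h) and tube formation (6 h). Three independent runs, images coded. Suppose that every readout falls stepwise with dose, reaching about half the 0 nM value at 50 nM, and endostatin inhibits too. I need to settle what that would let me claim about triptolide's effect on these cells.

DMSO at 0.05% is about 7 mM, roughly a tenth or less of the level at which endothelial cells usually show clear impairment. It is also identical in every triptolide arm, including 0 nM. A constant solvent exposure cannot produce a stepwise decline, so the trend belongs to triptolide.

A second concern is that fewer cells could masquerade as poorer function. Reloading equal viable numbers removes the deficit accumulated during pretreatment. With a doubling time of roughly 24 to 36 hours, control cells would multiply by only 2 to 3% during adhesion and at most 12 to 19% during tube formation, far short of a twofold gap. Growth could contribute more in the 24-hour transwell, but explaining the whole effect would require controls to double on the insert while treated cells stopped entirely.

The remaining concern is specificity. Triptolide binds covalently to the XPB subunit of TFIIH and broadly suppresses transcription at these concentrations, so its action persists after washing, and some dye-excluding cells may already be heading towards apoptosis. Death alone would require about half the loaded cells to be incapacitated, even in the 1-hour assay. A CCK-8 signal still near half of control at 72 hours fits restrained growth better than such a rapid, continuing collapse, although some contribution from apoptosis is plausible. Annexin V staining of parallel replated cells would measure it.

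The results would support the claim that triptolide dose-dependently reduces HUVEC growth or viability, as measured by CCK-8, and inhibits migration, Matrigel adhesion and tube formation, with about 50% inhibition at 50 nM under these conditions. That amounts to anti-angiogenic activity in vitro, with endostatin confirming that the assays detect inhibition. It would not establish an endothelial-selective mechanism, complete independence from cytotoxicity or efficacy in vivo.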